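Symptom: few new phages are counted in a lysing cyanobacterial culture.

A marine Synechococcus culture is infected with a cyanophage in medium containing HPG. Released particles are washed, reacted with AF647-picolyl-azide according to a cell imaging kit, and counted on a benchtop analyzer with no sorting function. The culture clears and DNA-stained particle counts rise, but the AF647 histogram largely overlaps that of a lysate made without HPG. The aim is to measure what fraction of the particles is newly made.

Replace the kit reaction with a six-hour, oxygen-free click using only 0.1 µM azide. Kit conditions are designed for cells. A phage offers far fewer labeling sites and sits near the detection floor of an analyzer just as it does on a sorter, so partly labeled progeny get counted as old. Raising the gain amplifies the background too, and adding dye probably increases sticking.

Sparge all liquids with argon to preserve catalytic Cu(I). Bring washed particles and dye to roughly 250 µL with fresh cocktail, at final concentrations of 0.5 mM copper sulfate, 2.5 mM THPTA, 25 mM aminoguanidine and 25 mM sodium ascorbate. Seal with almost no gas space and incubate at room temperature away from light. Remove reagents by 100 kDa filtration, counterstain with SYBR Gold, chill and read within 12 hours. Set the cutoff from HPG-free lysate reacted equally long, which also exposes chlorophyll-bearing debris.

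The benefit is not established for every phage or instrument. Verify it by reading both lysates after 30-minute and six-hour reactions without altering the settings.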